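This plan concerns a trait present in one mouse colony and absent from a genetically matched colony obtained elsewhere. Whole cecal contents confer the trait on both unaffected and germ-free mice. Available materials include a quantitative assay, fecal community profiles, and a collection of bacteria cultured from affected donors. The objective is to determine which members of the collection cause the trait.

The primary analysis will use affected-colony mice given single isolates after an antibiotic has eliminated their trait. Responsiveness to whole contents does not qualify unaffected or germ-free mice for this screen, because both may lack organisms on which an individual isolate depends.

Screening will proceed once a pilot shows candidate depletion, survival of part of the community, and suppression lasting throughout the assay after withdrawal. Isolates will then be gavaged daily for eight days, starting when the drug ends.

Saline-dosed controls from the affected colony will supply the untreated mean, U, and the antibiotic-only mean, B. Each isolate mean, I, will be compared with B and reported as the fraction restored, (I − B) / (U − B). An unrelated commensal will test specificity. Because the design has little validation across traits, a pooled-isolate arm will check that restoration is achievable.

Later failure in germ-free or unaffected mice will not reverse a hit. If no antibiotic gives durable suppression, we will test pools and leave-one-out mixtures in unaffected mice and report single-isolate negatives as inconclusive.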